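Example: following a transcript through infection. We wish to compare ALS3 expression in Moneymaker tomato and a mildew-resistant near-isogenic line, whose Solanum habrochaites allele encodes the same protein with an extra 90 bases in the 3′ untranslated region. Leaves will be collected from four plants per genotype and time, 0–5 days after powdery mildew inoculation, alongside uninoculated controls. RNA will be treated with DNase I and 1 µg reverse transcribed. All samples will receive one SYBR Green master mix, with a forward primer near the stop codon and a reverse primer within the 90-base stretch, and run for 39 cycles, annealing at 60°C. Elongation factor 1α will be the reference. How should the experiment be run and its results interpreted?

Let's draw the two transcripts and place our primers on them. The forward primer sits near the stop codon in both. The reverse primer sits inside the extra 90 bases, which only the Solanum habrochaites allele carries. In Moneymaker it has no binding site, so we get no exponential amplification of ALS3, however much transcript is present.

If we ran this as written, we would see signal in the resistant line wherever ALS3 is expressed, and nothing specific in Moneymaker at any time. By 39 cycles we might pick up primer dimers or misprimed products, which could pass for weak expression. Elongation factor 1α would amplify normally in both, making it tempting to conclude that only resistant plants express ALS3. Yet the primer placement alone would produce that entire difference. These primers can follow the time course within the resistant line, but tell us nothing about expression in Moneymaker.

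So we need to redesign the assay before comparing genotypes. We choose two sites identical in both alleles, giving the same product of roughly 80–150 bases outside the insertion, and check that the primers discriminate against ALS1 and ALS2. We then test genomic DNA from both lines, which supplies the target whether or not it is expressed, and confirm a single correct product with similar efficiencies in dilution series. The original pair should fail on Moneymaker DNA in this test.

With the shared primers, we can keep the planned sampling and DNase treatment, include no-RT and no-template controls, and check that elongation factor 1α stays stable during infection. We compare normalised ALS3 with the uninoculated controls at each time, then ask whether the baseline or the response differs between genotypes. A difference would then reflect transcript abundance, although showing that ALS3 contributes to resistance would still require silencing or knockout.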